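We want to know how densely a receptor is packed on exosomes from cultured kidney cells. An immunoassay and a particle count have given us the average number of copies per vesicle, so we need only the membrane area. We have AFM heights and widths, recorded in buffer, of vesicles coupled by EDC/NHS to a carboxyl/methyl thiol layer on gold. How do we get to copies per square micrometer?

Begin with what anchoring does. A sphere of diameter d that flattens into an ellipsoid of height H and tip-corrected diameter D, losing nothing, obeys πd³/6 = πD²H/6. Hence d = (D²H)^(1/3), and receptor density is mean copies divided by mean πd².

This requires intact, representative vesicles. Your monolayer probably pulls membranes flat, and it may rupture them or capture mainly small ones. Diameters can come out roughly halved, which would inflate density fourfold. The equation cannot restore missing volume.

Therefore, measure again on freshly cleaved mica treated with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer. Allow 30 minutes for each, rinsing with PBS afterward, and image under PBS. Expect more vesicles, standing taller.

For about 100 particles, convert the width at half height W using D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle and the tip radius r is much smaller than H. Evidence for this surface preference is limited, so confirm d by electron microscopy of the same stock before calculating density.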